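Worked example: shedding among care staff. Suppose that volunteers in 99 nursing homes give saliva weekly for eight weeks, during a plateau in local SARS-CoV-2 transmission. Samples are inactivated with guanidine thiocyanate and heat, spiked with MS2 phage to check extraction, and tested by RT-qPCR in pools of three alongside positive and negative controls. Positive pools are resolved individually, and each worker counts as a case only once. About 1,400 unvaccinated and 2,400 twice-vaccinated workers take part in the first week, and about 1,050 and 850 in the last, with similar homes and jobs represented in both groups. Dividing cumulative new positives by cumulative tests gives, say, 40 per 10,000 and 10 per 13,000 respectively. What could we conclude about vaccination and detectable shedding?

Dividing new positives by weekly tests approximates cases per person-week, with each week weighted by how many people took part. Vaccinated participation falls faster, so that group's rate leans more on the early weeks. This would bias the comparison if background risk were rising or falling substantially, but during a plateau early and late weeks carry about the same risk, so the weighting makes little difference.

The rates are 40 and about 7.7 per 10,000 tests, giving a ratio of 0.19 (rough 95% interval 0.1 to 0.4, before allowing for clustering within homes). Twice-vaccinated workers therefore had about 80% lower incidence of detectable salivary viral RNA, which supports substantial protection from vaccination.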